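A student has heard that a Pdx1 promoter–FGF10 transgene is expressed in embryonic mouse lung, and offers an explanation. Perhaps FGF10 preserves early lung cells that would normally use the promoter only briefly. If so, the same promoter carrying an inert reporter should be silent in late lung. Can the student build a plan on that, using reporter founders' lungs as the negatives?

The promoter here is a fragment, so it may lack repressor elements. The student's explanation is the likely one, since normal lung buds briefly stain weakly for PDX1. But a leaky fragment could be active with any cargo, including the reporter.

What we know is that the FGF10 construct malforms lungs in around half of founders, sometimes in one lobe alone. So choose a design that works under either explanation. Harvest before birth, test all lobes separately for transgene RNA, and take your negatives from nontransgenic littermates.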